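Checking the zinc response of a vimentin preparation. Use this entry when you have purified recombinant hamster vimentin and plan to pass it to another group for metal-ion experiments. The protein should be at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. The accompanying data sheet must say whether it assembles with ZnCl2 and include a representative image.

1. Skip negative-stain grids. They show little with zinc, even though this protein associates and forms long, thick fibres on glass.
2. Mix 5 µL of protein and 5 µL of 5 mM ZnCl2 on a slide. Cover without washing, so everything stays.
3. After 15 minutes at room temperature, use differential interference contrast to see the unstained fibres.
4. To measure association in solution, give another aliquot 500 µM ZnCl2 for an hour, then spin at 100,000 g for 30 minutes at 4 °C.
5. Enter the slide image and the pellet-to-supernatant comparison on the sheet.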